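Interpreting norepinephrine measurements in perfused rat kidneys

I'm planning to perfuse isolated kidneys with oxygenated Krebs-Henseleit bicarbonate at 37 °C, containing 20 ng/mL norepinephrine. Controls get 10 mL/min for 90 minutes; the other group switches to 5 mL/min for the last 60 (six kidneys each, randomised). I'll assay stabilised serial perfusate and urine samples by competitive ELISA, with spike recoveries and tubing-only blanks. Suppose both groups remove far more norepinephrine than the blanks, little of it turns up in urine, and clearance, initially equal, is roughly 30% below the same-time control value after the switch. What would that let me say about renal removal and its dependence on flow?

If my conclusion proved wrong despite good blanks and spike recoveries, I would look inside the kidney, since those checks cover only losses in the apparatus and assay interference. My first suspect would be deterioration, because kidneys on cell-free buffer do lose function over 90 minutes. But the groups are randomised, start with equal clearance and are compared at the same time, so shared decline cannot create the gap.

What the time control cannot see is injury caused by low flow itself, which also halves oxygen delivery. Do I need any lost capacity to explain the numbers? Clearance is flow times extraction, so 70% of the clearance at half the flow means extraction is 1.4 times the control value. As a rough illustration, a well-mixed organ with an unchanged intrinsic clearance of 7.5 mL/min would clear 4.3 mL/min at full flow and 3.0 at half flow, exactly that fall. I cannot exclude some hypoxia, but reduced delivery readily explains the whole effect, and my measured extractions will show how closely this example fits.

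I also wonder whether the urine could mislead me. The ELISA measures intact norepinephrine, so material taken up, metabolised and then excreted would go unseen. That could be a substantial share, but it would still be renal removal of norepinephrine, so it only limits what I can say about its final fate.

I would conclude that the isolated kidney removes norepinephrine from the perfusate, mostly by routes other than excreting it unchanged, most likely tissue uptake and metabolism. Halving flow lowers clearance by about 30%, so removal depends on flow, but less than proportionally, with greater fractional extraction partly compensating. That describes the overall effect of reducing flow in this preparation, including the accompanying changes in pressure and filtration, without identifying the transporters or enzymes responsible.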